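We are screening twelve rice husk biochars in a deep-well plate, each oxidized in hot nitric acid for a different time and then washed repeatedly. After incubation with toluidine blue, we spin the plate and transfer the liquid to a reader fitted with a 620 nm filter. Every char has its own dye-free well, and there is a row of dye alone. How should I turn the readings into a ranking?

Most people would subtract the dye-free wells and rank by signal lost. However, such chars can leach material despite washing, and it seems to bind dissolved dye, red-shifting the band by around 35 nm. Your filter would register that as uptake, and subtraction cannot undo it.

Hold the ranking and borrow a scanning instrument. For each char, compare the blank-subtracted spectrum with dye alone, and check known dye additions to its leachate against buffer standards. Rank only chars with unchanged peak position, shape and response. Report the others as unquantifiable by this assay.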